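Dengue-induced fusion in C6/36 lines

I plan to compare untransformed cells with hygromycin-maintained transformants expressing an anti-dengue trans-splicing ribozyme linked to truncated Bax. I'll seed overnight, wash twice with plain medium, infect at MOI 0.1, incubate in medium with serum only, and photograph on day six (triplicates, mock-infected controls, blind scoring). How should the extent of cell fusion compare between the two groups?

Fusion in these cultures depends on enough cells making viral envelope protein, and at MOI 0.1 that requires several rounds of spread. Your ribozyme should interrupt this by cutting viral RNA and triggering Bax-mediated death in the first cells infected.

Residual hygromycin is worth considering because it inhibits translation and only the transformants have been exposed. However, it would have to stay inhibitory through two washes and six days in drug-free medium. The washes and fresh medium should dilute it by several orders of magnitude, and the resistance enzyme inactivates drug inside the cells, so it is an implausible source of protection.

Fusion also depends on cell contact and is favoured by acidic medium. A much sparser transformant monolayer could therefore look protected, but your mock wells will reveal any such growth difference, and you can check the medium's pH at the end.

I would expect extensive syncytia in the infected untransformed cells on day six and markedly fewer, smaller ones in the transformants, which should look much closer to mock, perhaps with scattered dead cells. That would indicate protection, although attributing it specifically to splicing would require an inactive-ribozyme line.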